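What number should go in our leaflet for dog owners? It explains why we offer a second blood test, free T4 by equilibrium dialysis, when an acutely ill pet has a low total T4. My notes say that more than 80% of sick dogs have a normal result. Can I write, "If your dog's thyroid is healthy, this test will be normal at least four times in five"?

I wouldn't promise that. Your number includes dogs with normal total T4, which nearly always pass the second test. For your readers' pets, the chance could be around 40% or close to 100%. The sparse evidence conflicts, nobody has isolated why, and results can shift substantially with testing conditions. Ask your laboratory how often its kit gives normal results in sick euthyroid dogs with low total T4. Meanwhile, write: "Illness alone can lower both results. We will repeat them once your dog has recovered, two to four weeks after going home."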